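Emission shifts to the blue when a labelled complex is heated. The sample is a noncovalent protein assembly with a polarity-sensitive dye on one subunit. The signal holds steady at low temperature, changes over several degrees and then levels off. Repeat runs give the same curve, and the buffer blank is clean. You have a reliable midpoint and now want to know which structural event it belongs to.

The customary reading equates blue with burial in denatured protein, overlooking that a liberated subunit may itself be bluer, as AEDANS-labelled myosin essential light chain can be. Support for this is narrow, so test your own protein. Collect spectra of the isolated labelled subunit and the assembly before any heating, then run the isolated subunit through the same temperature programme. If it is bluer from the outset and has no transition, the step probably marks its departure from the assembly. If it is redder or the same, departure alone does not account for the curve.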